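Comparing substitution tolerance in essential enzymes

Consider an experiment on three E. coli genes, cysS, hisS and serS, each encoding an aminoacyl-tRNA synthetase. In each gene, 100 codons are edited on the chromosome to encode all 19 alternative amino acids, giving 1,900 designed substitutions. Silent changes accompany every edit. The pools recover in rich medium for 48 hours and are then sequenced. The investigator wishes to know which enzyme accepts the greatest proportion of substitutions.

Recovery alone may leave many inactive variants detectable, probably because existing enzyme supports the cells for a while. Since this lag differs among genes, equal recovery times do not ensure a fair comparison. Tolerance should be scored once losses have levelled off in every library.

Expand each pool overnight and define that sample as generation zero. Maintain three cultures at OD600 0.5 or less, transferring about 1.9 million edited cells each time, together with their unedited neighbours. Calculate elapsed generations as the sum of log2(final OD/starting OD), and sequence at 5, 10 and 15 to comparable depth.

Plot the fraction of edits with fewer than about ten reads against generations. If all three curves are nearly flat by 15, use that endpoint. Otherwise, extend the experiment. Divide the substitutions remaining by 1,900, and report the decline from the 48-hour value.

Extended growth also removes some viable but slow variants, so inspect individual trajectories. Reconstruct any surprising survivor at a catalytic residue before describing it as functional.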